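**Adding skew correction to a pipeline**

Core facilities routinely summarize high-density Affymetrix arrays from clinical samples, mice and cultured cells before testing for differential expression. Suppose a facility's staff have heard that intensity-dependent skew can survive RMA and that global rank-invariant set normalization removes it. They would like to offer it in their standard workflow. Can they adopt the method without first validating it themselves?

Yes, for these arrays and samples. Skew can persist after RMA or dChip and is stronger after MAS 5.0. The method flattens it, usually reduces replicate variance and preserves fold changes under unbalanced regulation. It can add significant genes or remove most of a list that has no fold-change cutoff.

Each project's plots determine whether it is needed. Plot log2 difference against average, both between group means and between each array and a 25% trimmed-mean reference. To correct a bend, exclude controls and choose about 5,000 rank-invariant probe sets shared by all arrays. Fit each array's lowess curve on them with span 0.25, check the fit, and subtract it from every value on that array.

Curvature after RMA also turns up between replicates and in all likelihood comes from the measurement, although a bend between groups can include real biology. Important altered calls therefore merit externally standardized qPCR. Other platforms, and experiments in which most genes may change, need external standards before adoption.

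The facility should add the method now, applying it when plots bend and keeping the standard analysis when they are flat.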